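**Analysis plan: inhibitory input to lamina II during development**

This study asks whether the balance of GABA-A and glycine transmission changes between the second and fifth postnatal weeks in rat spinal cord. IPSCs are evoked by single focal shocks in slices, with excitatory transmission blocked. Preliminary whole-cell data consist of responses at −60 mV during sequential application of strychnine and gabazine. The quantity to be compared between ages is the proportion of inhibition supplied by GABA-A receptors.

**Primary outcome.** Each neuron will contribute g_GABA/(g_GABA + g_gly), derived from the slopes of its own two current-voltage relations.

**Rationale.** Fractional block at one potential reflects conductance only when driving forces are equal. In dialysed neurons, these IPSCs can have reversals 10–15 mV apart and as far as about 30 mV negative to nominal ECl. One component could thus be nearly invisible at −60 mV, and an age-related shift in reversal could resemble a change of transmitter.

**Acquisition.** The internal solution will contain caesium and QX-314. Thirteen commands from −105 to +15 mV, each lasting 800 ms, will be presented in random order, with the shock at 600 ms. Each will be given four times, with a 10 second intertrial interval. The series will be repeated in strychnine and then in both antagonists, where block must be complete.

**Processing.** A cubic polynomial will be fitted to the flanking baseline, omitting approximately 100 ms of response, and subtracted. Current will be averaged 4–20 ms after the shock. Membrane voltage will be the command less the junction potential and less the product of total current and uncompensated series resistance.

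**Estimation.** Splines will accommodate rectification. The strychnine spline will define GABA-A, and its difference from control at equal corrected voltages will define glycine. Zero crossings will provide reversals, and derivatives at −60 mV will provide conductances. Age comparisons will account for cells sharing an animal.

**Checks and limits.** Because the evidence for separate reversals is inconsistent, their within-cell difference will be reported at each age. Preliminary ratios will be interpreted as conductance ratios only if the reversals agree. Current fractions at the most depolarized step will serve as a sensitivity analysis. Conclusions will apply to this stimulus and window, and to conductance visible from the soma.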